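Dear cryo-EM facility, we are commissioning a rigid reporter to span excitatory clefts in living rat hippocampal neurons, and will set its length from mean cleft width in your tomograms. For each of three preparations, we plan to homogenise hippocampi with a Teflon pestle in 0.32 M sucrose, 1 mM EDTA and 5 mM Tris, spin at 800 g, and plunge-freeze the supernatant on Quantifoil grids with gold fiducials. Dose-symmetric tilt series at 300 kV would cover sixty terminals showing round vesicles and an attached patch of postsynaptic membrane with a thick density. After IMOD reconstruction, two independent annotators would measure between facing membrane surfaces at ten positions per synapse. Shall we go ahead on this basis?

The number we need is the gap between membranes in a living synapse, because a rigid reporter has little room to accommodate an error. So we should ask both whether we can measure the gap and whether it survives preparation.

The measurement looks sound. Round vesicles and a thick postsynaptic density are reasonable markers of excitatory contacts. Plunge-freezing avoids fixation and dehydration shrinkage. The missing wedge blurs membranes in some orientations, but clefts seen side-on should be measurable, and facing surfaces are the relevant boundaries for the reporter. Sucrose at 0.32 M is roughly isotonic, so gross osmotic distortion is unlikely.

Now consider what holds the membranes at that spacing. Cadherins need calcium to keep their extracellular domains rigid and adhesive, and neurexin binding to neuroligin also depends on calcium. Our buffer contains 1 mM EDTA with no added calcium, and the cleft is open to it. We would therefore weaken these bridges while shearing the tissue. The very low salt concentration also changes electrostatic interactions, and tearing away the postsynaptic cell removes mechanical support.

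An attached postsynaptic patch does not show that the spacing is native, since other links could hold it at a different distance. We might also select the toughest contacts. All three preparations would share these biases, so close agreement between annotators could give us a precise mean for an altered structure. Adding calcium back would not reliably restore contacts already disrupted.

I am fairly confident that this preparation is an unsafe basis for the reporter's length, although the size and direction of any error are uncertain. We should make one change before commissioning it: take the measurement from intact rat hippocampal neurons grown on grids and frozen in physiological saline containing calcium and magnesium, imaging synapses in thin regions with the same tomography and annotation scheme.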